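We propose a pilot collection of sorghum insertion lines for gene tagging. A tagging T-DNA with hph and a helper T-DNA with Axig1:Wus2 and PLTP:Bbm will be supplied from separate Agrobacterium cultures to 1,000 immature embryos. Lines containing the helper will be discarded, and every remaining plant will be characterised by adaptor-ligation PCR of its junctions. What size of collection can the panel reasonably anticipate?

The usual objection, that sibling plants will inflate the tally, is answered by the junction analysis. My concern is that every retained line must come from a cell stimulated by a gene it doesn't possess. Acting on other cells can take considerably more expression than acting locally, so components from a one-cell design may not transfer.

The tagged cells here depend on adjacent helper cells, whose Axig1 promoter makes little WUS. As written, the collection could be nearly or entirely empty, and the panel might wrongly judge tagging impractical. The evidence is sparse, but weak expression is probably what makes this cassette fail in mixed infections.

I would support the work with a helper that drives both Wus2 and Bbm from the strong PLTP promoter, supplied as one tenth of the inoculum. A thousand embryos could then give about 100–120 independent, helper-free events. The applicants should promise nearer fifty, allowing for batch and construct differences, and revise that figure after their first infections.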